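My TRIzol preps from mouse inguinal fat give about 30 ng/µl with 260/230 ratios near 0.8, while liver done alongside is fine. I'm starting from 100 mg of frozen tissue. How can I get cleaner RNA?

Most likely you have lipid and guanidine or phenol carryover, which shows up more in fat because it yields much less RNA than liver. I'd change the prep as follows.

1. Homogenize 100 mg straight from frozen in 1.5 ml TRIzol, then leave it for five minutes at room temperature.
2. Before adding chloroform, spin at 12,000 g for ten minutes at 4 °C. Transfer the pink liquid from beneath the fat, repeating if it's still oily.
3. Add 0.2 ml chloroform per ml, shake, and spin for 15 minutes. Take the aqueous phase conservatively and re-extract it with an equal volume of chloroform.
4. Precipitate with an equal volume of isopropanol and 10 µg glycogen.
5. Wash twice with 75% ethanol, spin again, and remove the last droplets. Dry briefly and dissolve in 15 to 20 µl.

A few micrograms is a normal yield. If purity stays poor, put the aqueous phase, mixed with an equal volume of 70% ethanol, through an RNeasy column. Remove the inguinal lymph node at future collections, since its RNA can skew your results.

Your existing samples may already work for qPCR, as 260/230 exaggerates contamination in dilute RNA. If a dilution series shows inhibition, reprecipitate with sodium acetate and ethanol.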